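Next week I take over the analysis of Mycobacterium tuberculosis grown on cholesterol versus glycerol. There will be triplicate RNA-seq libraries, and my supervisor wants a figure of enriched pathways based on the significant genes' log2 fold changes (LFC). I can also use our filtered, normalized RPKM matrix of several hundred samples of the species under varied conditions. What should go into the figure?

One panel based on LFC would lean toward pathways that vary habitually, since this organism's more variable genes show larger changes. I should measure that variability first.

From our matrix, I'll fit a LOESS curve of gene standard deviation against mean on log2(RPKM + 1), with span 0.7 and degree 1. Residual plus average fitted value gives transcriptional plasticity (TP). Then I'll see whether TP has a positive Spearman correlation with |LFC| among genes at adjusted P < 0.05.

If so, I'll model log10|LFC| on log10(TP) for each direction separately (LOESS, span 0.5, degree 1). With residual e and the direction's mean fitted value m, the score is sign(LFC) × (10^e + 10^m). Once I've checked that the correlation has gone, both rankings go through enrichment.

Typically, only a little over half the combined hits are shared, and it's unsettled which ranking is more accurate. Provided the trend is there, I'll draw two panels, noting that gained pathways await independent confirmation and lost ones aren't disproved.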